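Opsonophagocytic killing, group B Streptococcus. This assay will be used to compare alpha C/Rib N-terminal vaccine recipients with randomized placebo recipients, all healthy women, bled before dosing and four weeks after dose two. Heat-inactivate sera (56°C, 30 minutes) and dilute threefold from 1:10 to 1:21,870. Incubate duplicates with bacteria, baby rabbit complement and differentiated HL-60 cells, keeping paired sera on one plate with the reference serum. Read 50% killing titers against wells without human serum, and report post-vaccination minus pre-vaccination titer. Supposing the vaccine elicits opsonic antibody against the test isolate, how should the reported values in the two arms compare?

The reported values should be clearly positive in the vaccine arm and scattered around zero in the placebo arm.

Vaccine-induced antibody promotes complement deposition and uptake by HL-60 cells, so post-vaccination serum reaches 50% killing at a higher dilution. Many healthy women already have opsonic antibody from natural carriage, but each woman's baseline is subtracted, and randomization balances prior exposure and any new colonization between arms. Heat inactivation removes differences in the donors' own complement, while keeping pairs together removes plate-to-plate variation from each difference. Individual gains will vary, and some placebo values will be negative through assay noise, but the vaccine arm should be higher overall.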